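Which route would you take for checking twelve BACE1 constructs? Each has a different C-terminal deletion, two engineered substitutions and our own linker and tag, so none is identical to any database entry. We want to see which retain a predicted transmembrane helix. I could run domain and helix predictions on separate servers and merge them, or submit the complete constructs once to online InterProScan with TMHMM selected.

You'll be drawing conclusions from missing helices in relatives of a very familiar protein, so it matters whether the server calculates an answer or recalls one. Around 2013, InterProScan could omit helices for queries identical to UniProt entries, probably because it served stored matches without the licensed predictors. An anchored protease then looked soluble.

That failure needs an exact match across the sequence, and even one changed residue escapes it. Your constructs all differ from anything on record, so there is no stored answer to retrieve and they will be calculated afresh.

Take the single InterProScan submission. Send the twelve sequences as designed, and read the TMHMM track beyond the peptidase domain to see which keep the helix.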